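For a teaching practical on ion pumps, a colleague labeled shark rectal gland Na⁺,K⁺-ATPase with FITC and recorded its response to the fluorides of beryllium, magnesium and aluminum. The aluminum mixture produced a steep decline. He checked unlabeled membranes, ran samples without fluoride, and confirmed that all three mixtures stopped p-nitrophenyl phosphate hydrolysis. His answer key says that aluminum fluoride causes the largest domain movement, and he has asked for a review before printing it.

That answer is unsupported. Aluminum fluoride can quench FITC nonspecifically on the gastric pump and may do so here. Neither optical control combined label with complex, and inhibition does not explain a brightness change. Have the class compare percentage changes for beryllium and magnesium fluoride against E2P made with Mg²⁺ and phosphate, and teach the aluminum state from structures. The shark enzyme needs its own check, so restore the aluminum trace only if a fully inhibitory mixture leaves both free dye and denatured labeled membranes unaffected at constant pH.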